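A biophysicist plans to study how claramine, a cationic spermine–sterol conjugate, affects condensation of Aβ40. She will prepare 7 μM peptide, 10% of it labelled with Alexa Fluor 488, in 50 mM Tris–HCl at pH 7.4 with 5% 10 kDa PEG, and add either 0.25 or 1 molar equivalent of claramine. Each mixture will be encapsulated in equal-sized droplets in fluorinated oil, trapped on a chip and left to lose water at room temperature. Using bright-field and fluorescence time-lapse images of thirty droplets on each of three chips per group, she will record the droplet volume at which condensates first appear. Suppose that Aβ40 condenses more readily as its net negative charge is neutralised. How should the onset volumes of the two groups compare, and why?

I start with charge: Aβ40 carries roughly −3 at pH 7.4, and claramine roughly +3. A quarter equivalent can offset only a little, while one equivalent could approach neutrality. Alexa 488 adds negative charge, but only about 0.2 per peptide at this labelling. Water loss preserves these ratios, while concentrating Tris screens charges in both groups.

Could PEG and claramine form bodies by themselves? Even tenfold shrinkage brings claramine to only 70 μM, and neutral PEG offers it no complementary charge. Any micelles would be too small to see, and Tris–HCl is poor at salting out PEG. Visible bodies that also concentrate labelled peptide are therefore much more likely to be peptide condensates, as peptide-free droplets could confirm.

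I also wonder about the tubing and oil interface, which could adsorb an amphiphilic cation, especially if the surfactant has anionic impurities. That could shift both onsets, but erasing their order would require removing nearly all the claramine or somehow equalising a fourfold difference. Equal droplets have equal surface areas, so I expect the order to survive.

I therefore expect condensates to appear at a larger droplet volume, and thus earlier, with 1 equivalent than with 0.25. Fuller neutralisation lowers the peptide concentration needed for condensation, so less water must leave.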